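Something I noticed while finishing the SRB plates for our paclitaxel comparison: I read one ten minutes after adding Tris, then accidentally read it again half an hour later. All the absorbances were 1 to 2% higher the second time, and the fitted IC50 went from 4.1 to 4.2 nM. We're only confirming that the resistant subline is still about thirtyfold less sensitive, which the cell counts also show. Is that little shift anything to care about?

No, 4.1 versus 4.2 nM is well within normal assay variation and makes no difference to a thirtyfold resistance that your cell counts also support. Most likely a little more dye dissolved in the Tris, and a uniform rise largely cancels when you normalise to the controls. Use whichever read best matches the timing of your other plates and carry on.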